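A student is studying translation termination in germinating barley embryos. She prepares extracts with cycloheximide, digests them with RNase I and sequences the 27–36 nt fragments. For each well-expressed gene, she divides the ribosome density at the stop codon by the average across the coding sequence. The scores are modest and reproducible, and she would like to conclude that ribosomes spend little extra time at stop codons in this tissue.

**1. What could she get wrong by accepting these scores?**

She could understate stop-codon occupancy. Ribosomes whose A-sites are vacant leave fragments of roughly 21–25 nt, despite cycloheximide, and she never collected those. If they make up a larger share at stops than across coding sequences, her scores are too low in every replicate.

**2. How can she find out?**

Above all, she should widen the excised band to about 20–38 nt. She should then map both read ends at stops, looking for a short class with the same 5′ end as the long class and a 3′ end about 8–12 nt earlier. Once she has confirmed its periodicity in coding regions, she can compare scores from long reads alone with scores from both classes together.

**3. Could she simply apply a published correction?**

No established factor exists. Short footprints are usually a minority, but their share varies between laboratories for unknown reasons. Their enrichment at stops rests on one group's evidence, with mixed results elsewhere. The change in barley could be negligible, and only her own measurement will tell.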